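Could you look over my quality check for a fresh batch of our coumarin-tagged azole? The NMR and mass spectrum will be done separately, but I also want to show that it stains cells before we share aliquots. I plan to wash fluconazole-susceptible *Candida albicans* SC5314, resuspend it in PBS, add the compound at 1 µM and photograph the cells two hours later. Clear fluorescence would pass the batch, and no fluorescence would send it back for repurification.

That test would reject good material. At 1 µM, this probe leaves even susceptible *C. albicans* dark in PBS, and adding glucose does not help. Stain in the rich medium YPAD, where susceptible cells label and high-efflux cells stay dark. Dilute an overnight culture 1:50 into YPAD, shake for two hours at 30 °C, then add 1 µM probe directly for another two hours. Use PBS only to wash and mount. Run unstained cells and, if available, a trusted batch alongside. Pass the new batch if it clearly labels SC5314 under these conditions.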